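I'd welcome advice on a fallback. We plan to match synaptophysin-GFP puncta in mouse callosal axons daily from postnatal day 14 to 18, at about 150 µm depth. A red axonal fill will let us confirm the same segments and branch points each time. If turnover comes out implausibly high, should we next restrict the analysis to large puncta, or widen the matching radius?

Most people would suspect that you had returned to the wrong place, but your axonal fill covers that.

Both fallbacks still accept each unmatched observation as real change, and small misassignment rates add up over many observations. Wildlife surveys overstate turnover in this way when an animal calling from outside a plot is recorded as a new resident.

Your equivalent is a surviving punctum that wanders, earning a loss at one site and a gain at another. Synapses then seem shorter-lived than they are.

Neither adjustment will fix it. These puncta move, split and merge within minutes, so daily matching exaggerates turnover, probably most on your earliest days. Large ones also move, and a wider radius captures neighbours. Recount the daily stacks for net density change, and do your individual tracking in movies, collecting a stack every 30 seconds for up to 30 minutes.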